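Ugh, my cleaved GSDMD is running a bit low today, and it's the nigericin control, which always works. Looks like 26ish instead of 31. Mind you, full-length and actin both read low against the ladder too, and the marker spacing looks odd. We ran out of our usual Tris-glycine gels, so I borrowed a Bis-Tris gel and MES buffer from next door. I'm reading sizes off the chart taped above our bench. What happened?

You're almost certainly reading the ladder against the wrong chart. Prestained markers have different apparent sizes in Bis-Tris with MES than in Tris-glycine, and the chart above your bench is presumably for your usual gels. MES also spreads out the smaller proteins, which explains the odd spacing. With full-length GSDMD and actin reading low too, there's no reason to suspect different cleavage.

1. Look up the manufacturer's chart for your exact ladder in Bis-Tris with MES.
2. Reassign the marker bands, using the coloured reference bands as anchors, since it's easy to miscount when the upper ones bunch together.
3. Check that full-length now sits near 53 kDa, actin near 42 and the fragment near 31. Being a few kDa out is normal with prestained markers.

If they line up, keep the blot and note the gel and buffer in the legend. If they still look off, run the leftover sample beside an unstained ladder, or on your usual gel when those arrive. Tape the MES chart next to the old one in case you borrow gels again.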